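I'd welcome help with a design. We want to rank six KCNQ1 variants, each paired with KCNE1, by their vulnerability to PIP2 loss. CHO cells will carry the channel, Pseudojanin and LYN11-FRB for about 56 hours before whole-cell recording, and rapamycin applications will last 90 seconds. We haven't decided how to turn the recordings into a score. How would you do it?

Most people would worry about rapamycin altering protein synthesis through mTOR, but 90 seconds is too brief for that to matter. I'm more interested in the long period when your tool is present and supposedly idle. Biological switches seldom shut completely, and a susceptible target registers whatever gets through. When a repressor only partly holds back gene knockdown in developing flies, the adults are damaged before the experiment officially starts.

Your cells spend 56 hours in that position. The most vulnerable variants could reach the rig nearly silent, respond least, and be scored as the most resistant.

Pseudojanin doesn't need rapamycin to be active, and with its anchor it can take away almost all of even the wild-type current. That isn't everyone's experience, so build the check into your score. Pair every variant with a control carrying phosphatase-dead enzyme and anchor. Record 10–25 fluorescent cells per group without rapamycin, two minutes after break-in, including the nearly silent ones. Score basal inhibition as 1 − (mean active pA/pF / mean dead pA/pF). Where that is near zero, use the rapamycin ratio against time-matched dead controls. Where it is large, report it, and measure surface channel protein to distinguish silent channels from missing ones.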